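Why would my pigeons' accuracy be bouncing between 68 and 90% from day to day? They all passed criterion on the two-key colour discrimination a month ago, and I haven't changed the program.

My best bet is fluctuating hunger, since the birds have already learned the task. Plot each bird's daily accuracy against its weight, box and run time.

- If dips follow heavier days or slower responding, hold birds at 80 to 85% of free-feeding weight, test at a fixed time and feed afterwards. Watch for Monday dips after weekend feeding.
- If dips follow one box or key, look for dim lamps, sticky switches or an unreliable hopper, and clean or replace them.
- If dips are patternless and sessions short, suspect sampling noise. A steady 80% bird can score 68 to 90% on 40 trials, so pool several sessions.

If accuracy stays erratic, check for side preferences and retrain with correction trials until birds hold 85% for three consecutive days.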